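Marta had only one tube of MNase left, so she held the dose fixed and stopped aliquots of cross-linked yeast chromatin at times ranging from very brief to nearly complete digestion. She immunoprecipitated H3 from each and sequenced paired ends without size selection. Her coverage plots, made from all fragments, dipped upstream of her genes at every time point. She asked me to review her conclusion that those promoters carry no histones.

The dips cannot establish that. Brief digestion acts like a low dose, and it already cuts fragile nucleosomes internally. Their short pieces are so outnumbered by intact nucleosomes that even all-fragment coverage looks depleted. Marta should take fragments under 140 bp from the earliest time point and scale them to counts per million of that size class alone. She should then look for peaks inside the dips and treat later time points identically. A peak that fades as digestion proceeds supports an unstable, histone-containing particle at that promoter.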